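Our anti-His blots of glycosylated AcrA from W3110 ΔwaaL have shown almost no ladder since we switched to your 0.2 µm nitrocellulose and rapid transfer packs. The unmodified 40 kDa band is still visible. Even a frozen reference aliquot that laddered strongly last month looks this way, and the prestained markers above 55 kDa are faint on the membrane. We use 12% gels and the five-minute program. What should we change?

Your best bet is incomplete transfer of the larger proteins. The reference aliquot points away from your cultures, and the faint upper markers suggest that five minutes is too short to move the glycoforms out of a 12% gel. Use the high molecular weight program, or extend the run to about 10 minutes within the current limit for your gel size. Keep the 0.2 µm membrane, since large proteins are unlikely to pass through it.

To confirm this, run the reference aliquot and markers on both halves of one gel, transfer one half for five minutes and the other for ten, and develop them together. Stain the membranes with Ponceau before blocking and the spent gels with Coomassie. Upper markers left in the gel at five minutes, with a stronger ladder at ten, would settle it. Include an ordinary lysate lane, because the glycoforms may be too scarce to stain.

If plenty of protein still stays behind, switch to an 8 or 10% gel or a 4 to 15% gradient, which releases large proteins more easily. If transfer is patchy or weak throughout, check the stack. Use a fresh, fully wet pack with the membrane on the anode side, roll out bubbles, and clean the electrodes. Unless the pack instructions say otherwise, transfer straight after running, without soaking the gel in methanol buffer, which strips SDS and slows elution.

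The fallback is a wet transfer in 25 mM Tris, 192 mM glycine, 10% methanol and 0.02% SDS, at 100 V for 60 to 90 minutes with cooling or 30 V overnight at 4 °C. That is also the better choice for quantifying glycosylation, since rapid transfer can favour the unmodified band.

If the upper markers recover but the ladder doesn't, try fresh anti-His antibody and substrate with a longer exposure, as the faint rungs disappear first when sensitivity drops. Keep your recent samples for reblotting, because they may be perfectly well glycosylated.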